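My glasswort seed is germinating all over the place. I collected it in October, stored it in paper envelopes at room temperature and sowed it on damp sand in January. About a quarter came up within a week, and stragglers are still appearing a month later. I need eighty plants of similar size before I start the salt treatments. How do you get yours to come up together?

A month of moist chilling before sowing is the best way to bring glasswort up together. The likeliest cause of your spread is that annual Salicornia makes two kinds of seed. The large central seeds germinate readily, while the small lateral ones are more dormant and respond to cold and light. Dry storage indoors doesn't replace a wet winter.

1. Clean about 400 to 500 seeds, if you have them, and rinse well in fresh water, since salt in the chaff delays germination.
2. Spread them on damp filter paper in sealed dishes and keep them at 4 °C for four weeks. Check weekly for mould and early sprouting.
3. Move them to about 20 to 25 °C by day and 10 to 15 °C at night, with 16 hours of light. Long days also help prevent early flowering.
4. Transfer about 150 seedlings that germinate within the same three days onto sand mixed with compost, using a wet paintbrush. Water from below and cover for the first week.
5. Once they are established, feed with dilute nutrient solution containing about 50 mM NaCl, if your design allows, because glasswort grows poorly without salt.
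6. After four to six weeks, choose the eighty most similar plants and randomise them across treatments.

The other likely contributor is the sand, which dries quickly at the surface and lets small seeds wash down out of the light. To check, put thirty unchilled seeds on wet paper in the light now. If most germinate within a week, the sowing conditions were the problem and you can skip the chilling. If you get a quarter again, suspect dormancy, provided the remaining seeds are firm.

If chilling fails or you can't wait, sow about 600 seeds and keep only the first week's seedlings, which should give you around 150. That favours plants from large seeds, so mention it in your methods.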